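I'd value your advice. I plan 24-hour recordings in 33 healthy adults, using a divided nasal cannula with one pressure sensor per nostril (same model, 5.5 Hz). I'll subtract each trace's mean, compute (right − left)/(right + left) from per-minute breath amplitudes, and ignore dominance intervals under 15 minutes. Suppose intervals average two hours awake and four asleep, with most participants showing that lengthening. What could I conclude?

The signal begins as airflow divided between two nasal passages. Air taken through the mouth is lost, but this lowers both amplitudes and largely cancels in the ratio. Each prong converts flow to pressure nonlinearly, changing the size of the index while preserving its sign. Sampling at 5.5 Hz gives roughly twenty points per breath, and subtracting the mean removes sensor offset without removing amplitude differences.

Unequal gain or prong placement does survive these steps. A 10% gain mismatch shifts the index by about 0.05, which is small beside typical swings of several tenths. It would matter for a claim of slight overall side preference, but a fixed bias mostly lengthens one side's intervals while shortening the other's. Doubling their duration would require hiding about half the switches, specifically at night. A prong displaced by the pillow could do this occasionally, but is unlikely to do so in most participants, and would usually leave an abrupt, persistent loss of signal.

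The index then becomes a series of intervals, with those under 15 minutes left behind. Brief waking reversals could split long intervals even if the reversals themselves are discarded. Explaining the whole effect would require about one extra split per four-hour interval, so it is worth confirming the result with neighbouring same-side intervals merged. However, minute averaging suppresses breath noise, and discarding short fragments raises the waking mean. Truncation at the edges of an eight-hour night also tends to shorten the long sleep intervals. These effects are more likely to adjust the ratio than erase it.

The reasonable conclusion is that nostril dominance alternates more slowly during sleep in healthy adults, with intervals about twice as long under this definition. The figures describe dominance intervals, so a full left-right cycle would average roughly four hours awake and eight asleep. The design does not separate sleep itself from lying down or time of night.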